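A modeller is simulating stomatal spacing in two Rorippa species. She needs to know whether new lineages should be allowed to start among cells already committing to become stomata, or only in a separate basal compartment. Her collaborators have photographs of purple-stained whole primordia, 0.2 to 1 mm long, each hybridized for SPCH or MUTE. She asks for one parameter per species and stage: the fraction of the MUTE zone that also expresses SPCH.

An unstained stretch of a colorimetric whole mount can still contain isolated expressing cells. Follow that fact through to the parameter.

Let MUTE span positions a to b, and let SPCH extend from the base to s. The required fraction is

f = max(0, min(s, b) − a) / (b − a).

If only the dense basal population stains, the photographs supply an edge c below s. Substituting c can underestimate f, and gives zero whenever c falls below a. The simulation would then enforce compartments that the leaf does not have.

Because c does not determine s, we must measure s afresh. Detect each DIG probe on separate primordia with anti-DIG, a peroxidase secondary and fluorescent tyramide, keeping sense controls empty. Counterstain with 1% Calcofluor White in ClearSee for two days. From full-length confocal stacks, take the outermost positive epidermal cells as the limits, scaled to primordium length. Calculate f at matching stages, defined by primordium length over mature leaf length.

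The bias is thinly documented and may affect only one of her species, so check both directly before fitting.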